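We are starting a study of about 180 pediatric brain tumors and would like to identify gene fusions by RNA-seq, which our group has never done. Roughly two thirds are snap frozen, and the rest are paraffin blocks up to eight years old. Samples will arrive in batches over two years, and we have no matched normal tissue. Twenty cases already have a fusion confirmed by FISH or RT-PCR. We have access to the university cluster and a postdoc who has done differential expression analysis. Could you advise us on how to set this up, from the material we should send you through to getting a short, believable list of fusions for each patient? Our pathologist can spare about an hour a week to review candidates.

I'd use stranded, ribosomal RNA-depleted sequencing for all samples, since it tolerates degraded RNA, and call fusions with Arriba and STAR-Fusion. Start with a pilot of your 20 confirmed cases plus a few of the oldest blocks.

- Send 20 to 30 mg of frozen tissue on dry ice, or five to ten freshly cut 10 micron paraffin curls, ideally with at least 30% tumor.
- Aim for 100 ng of RNA and 80 to 100 million 2x100 read pairs. Blocks should have over 30% of RNA fragments longer than 200 bases. Poorer ones do better on a targeted panel.
- Your postdoc can run both callers through nf-core/rnafusion. Freeze versions once you recover the known fusions or can explain each miss, and include a positive control in every batch.
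- Matched normals aren't needed. Filter against Arriba's blacklist and public normal brain data, exempting known drivers.
- Shortlist known drivers from either caller, and novel in-frame fusions found by both with at least three junction reads.

Expect zero to three candidates per patient, which should fit your pathologist's hour if each comes with Arriba's diagram. Confirm novel or treatment-changing findings by RT-PCR.

KIAA1549::BRAF is easily missed, so in negative pilocytic astrocytomas, check Arriba's discarded calls and follow up with a targeted assay.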